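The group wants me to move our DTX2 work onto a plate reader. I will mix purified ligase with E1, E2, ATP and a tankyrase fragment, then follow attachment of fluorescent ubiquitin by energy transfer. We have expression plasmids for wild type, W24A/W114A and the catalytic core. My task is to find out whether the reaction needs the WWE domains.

Most people would purify those three and blame any lost signal on the WWE domains. That misleads in HEK293T cells, where the overexpressed mutant does not induce modification and the core does not bind, but a WWE deletion binds and monoubiquitylates the fragment. Purified protein could differ, so I need to test 176-622 directly. I will compare initial rates above a no-ligase blank at three matched concentrations. Activity would make the remainder sufficient in these wells, whether or not full-length DTX2 uses its domains. Failure would call for a folding check. I will purify all four proteins.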